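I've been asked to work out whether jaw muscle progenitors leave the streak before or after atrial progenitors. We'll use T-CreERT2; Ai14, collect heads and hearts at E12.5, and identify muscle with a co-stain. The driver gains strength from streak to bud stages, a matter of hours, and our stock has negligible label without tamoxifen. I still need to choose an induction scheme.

Background recombination would be most people's first thought, but this stock is quiet without drug.

My difficulty is that the tool gets better at marking cells as time passes. With a trigger that is slow to disappear, heavy marking might mean either good timing or high responsiveness.

A gavage keeps working for at least a day. In the heart, an early one labels late mesoderm roughly three times as thoroughly as early mesoderm, probably through higher Cre levels. If jaw progenitors leave early, I suspect they'd label poorly too, and I might call them late, or only partly T-derived. Going back to E5 would just give me sparse label.

I can't read timing from one dose when driver strength also sets coverage. Instead I'll see which tissue loses label first as I postpone induction. I'll use two-hour matings, stage parallel litters, and give 0.08 mg/g at intervals from E6 plus 8 hours through E7 plus 7 and plus 11 hours. Within each embryo, I'll measure the labelled fraction of jaw, ventricular and atrial muscle. If the jaw loses its label while the atria still keep theirs, its progenitors left earlier.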